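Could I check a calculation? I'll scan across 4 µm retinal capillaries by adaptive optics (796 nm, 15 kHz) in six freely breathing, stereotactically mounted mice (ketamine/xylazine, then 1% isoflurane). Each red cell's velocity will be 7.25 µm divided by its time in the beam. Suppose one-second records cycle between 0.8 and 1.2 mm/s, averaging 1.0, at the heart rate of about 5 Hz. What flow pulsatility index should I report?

I start from the usual definition, maximum minus minimum velocity divided by the mean, and ask whether the swing really belongs to the blood.

The retina could move with the heartbeat or breathing, and motion along the capillary would add to the cells' velocity through the beam. To produce the whole ±0.2 mm/s at 5 Hz, the tissue would need an amplitude of 200 µm/s divided by 2π × 5 Hz, which is about 6 µm, or 13 µm peak to peak. That is three capillary widths on every beat. In an anaesthetised, head-fixed mouse, I would expect cardiac motion to be much smaller, roughly a micrometre or less. Breathing can move the eye more, but it is normally slower under this anaesthesia and would not create a steady oscillation at the heart rate. Movement that large would also generally show as sideways wobble of the vessel in the scan record. Real pulsation, meanwhile, is expected in retinal capillaries.

I also wonder about assigning every cell a length of 7.25 µm, since red cells deform in a 4 µm lumen. Any constant error in that length scales the maximum, minimum and mean equally, so it cancels. Only a length change with cardiac phase matters. These cells are already squeezed into shape, and a 20% speed change should alter their length only slightly. As a rough illustration, a 2% change either way would make the true index about 0.44. Timing is no obstacle, because transits of 6 to 9 ms span about 90 to 135 scan lines.

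I would report a pulsatility index of (1.2 − 0.8)/1.0 = 0.40, taking the peak and trough from the cycle-averaged waveform. I would describe it as a red cell velocity index under this anaesthetic regimen. With a constant capillary diameter, it also serves as the flow pulsatility index.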